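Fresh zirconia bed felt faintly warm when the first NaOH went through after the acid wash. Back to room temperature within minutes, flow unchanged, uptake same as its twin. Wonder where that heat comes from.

It's almost certainly heat of neutralisation. The NaOH met acid left in the pores and stripped the protons that the wash had put on the zirconia surface. Once those were used up, the bed cooled. With flow unchanged and uptake matching its twin, I have no reason to suspect damage.

Neutralisation releases about 57 kJ/mol, so mixing equal volumes of 1 M acid and base gives roughly a 7 °C rise. At 0.1 M it's under a degree, so if my solutions were that dilute, the protons stored on the surface probably supplied most of the heat.

I can carry on as normal, with three to five bed volumes of water between acid and base. That rinse will matter more if I scale up, since a wider bed sheds heat more slowly.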